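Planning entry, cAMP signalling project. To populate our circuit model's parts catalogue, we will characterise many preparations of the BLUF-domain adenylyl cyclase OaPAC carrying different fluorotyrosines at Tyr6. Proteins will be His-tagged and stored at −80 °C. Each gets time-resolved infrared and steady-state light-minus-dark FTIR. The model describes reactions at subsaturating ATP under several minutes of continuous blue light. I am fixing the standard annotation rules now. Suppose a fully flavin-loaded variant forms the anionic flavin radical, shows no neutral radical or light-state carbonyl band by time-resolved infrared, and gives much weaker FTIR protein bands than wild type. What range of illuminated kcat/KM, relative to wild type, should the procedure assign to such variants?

The tempting inference is that electron transfer occurs, proton transfer fails, and the cyclase therefore stays near its dark activity. Changing the acidity and redox potential of Tyr6 makes that chemically plausible, and full flavin loading excludes missing cofactor. But it assumes that a state undetected by infrared is also too scarce to matter during minutes of illumination.

Time-resolved infrared reports the outcome of a single excitation. A productive branch of a few percent could disappear beneath its detection limit, and a neutral radical that decays faster than it forms would barely accumulate. Under continuous light, each molecule gets repeated attempts. With ten excitations per second, a 2% yield and a five-second active lifetime, for example, half the enzyme would be active. With dimmer light or much faster recovery, the same yield would activate almost none. Neither the photon flux nor the variant's recovery rate is specified.

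The weak steady-state FTIR bands are better evidence for impairment, since that measurement does allow accumulation. Yet they suggest some protein response survives, and their size depends on light penetration into a concentrated sample as well as on occupancy. They also sum structural changes that need not all be required for catalysis. ATP binding could stabilise an active conformation that is poorly populated in the spectroscopy cell.

Finally, your model needs kcat/KM. A reduced turnover number accompanied by a reduced KM could leave that ratio near wild type, and neither spectrum constrains KM. Scaling efficiency by band amplitude would therefore risk cataloguing a useful part as dead.

Assign no reduced range from these spectra. Record such variants as “photocycle altered, efficiency undetermined”, allowing anything from dark-level to roughly wild-type activity, and enter a number only from cAMP initial rates at subsaturating ATP under the model's illumination, alongside wild type. I am confident the spectra cannot justify an inactive label, although substantial activity in any particular variant remains unproven.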